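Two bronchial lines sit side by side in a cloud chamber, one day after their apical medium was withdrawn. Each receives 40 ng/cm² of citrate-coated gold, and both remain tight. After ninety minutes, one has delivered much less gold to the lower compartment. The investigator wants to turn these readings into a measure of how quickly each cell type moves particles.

Dividing basal gold by deposited gold is the natural first move, but particles must traverse the cells' own surface liquid before crossing. A volume V (µL) over area A (cm²) has depth 10V/A µm. Adding nebulized liquid gives total depth h, so dose D (ng/cm²) starts at 10D/h µg/mL. Tripling h thus cuts concentration to a third and lengthens the path. Hence, measure V on unrinsed spares before exposure, imaging layers below about 10 µm, and afterwards assay apical rinses separately. The predicted delay remains unproven, so vary depth and see whether the lag follows.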